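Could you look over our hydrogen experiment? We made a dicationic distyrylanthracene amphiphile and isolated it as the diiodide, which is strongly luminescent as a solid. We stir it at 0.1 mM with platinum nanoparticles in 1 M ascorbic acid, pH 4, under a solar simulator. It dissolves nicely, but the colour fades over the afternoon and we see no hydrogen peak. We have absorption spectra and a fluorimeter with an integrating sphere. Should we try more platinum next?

Leave the platinum alone, because the easy dissolution is the likely problem. Your dye needs aggregation to stop molecular motion from wasting its excitation. Ascorbate in such excess probably displaces the original iodide, and high ionic strength cannot substitute for the right anion.

First, titrate sodium iodide into the dye in your actual donor solution. Find where the fluorescence quantum yield stops climbing, and look for particles under a microscope.

Second, test at that concentration. A starting recipe is 0.1 mM dye in 1 M ascorbic acid at pH 4, with 3 nm particles at about 8 µM platinum, followed by 25 µL of 1 M sodium iodide per millilitre of final mixture. Purge with nitrogen and stir under 100 mW/cm² white light. This iodide still allows platinum to make hydrogen, and bleaching should slow.

Third, add the salt quickly and skip annealing, which can lower output roughly tenfold. The dose and penalty rest on one dye family with few replicates, so compare a heated vial yourself.

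Finally, run a control with water replacing the salt, and filter a reacted suspension to test both fractions. Activity should follow the solid.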